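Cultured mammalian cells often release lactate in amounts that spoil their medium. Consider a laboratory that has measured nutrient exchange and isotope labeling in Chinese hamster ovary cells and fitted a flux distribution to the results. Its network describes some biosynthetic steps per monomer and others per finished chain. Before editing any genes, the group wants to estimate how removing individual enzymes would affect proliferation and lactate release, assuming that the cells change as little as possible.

The prediction hinges on how change is measured. A reaction written per hundred monomers carries one hundredth the flux of the same reaction written per monomer. Any plain sum of flux differences, squared or otherwise, inherits this arbitrary weighting, which can even reverse a viability call.

Minimization of Metabolites Balance avoids this by comparing how fast each compound is made. Express the network S and fitted fluxes w using only nonnegative, one-way reactions. The turnover of intracellular compound m, cofactors included, is then tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. A larger coefficient exactly offsets a smaller flux.

Block the enzyme's reactions and find the bounded steady state minimizing Σₘ|tₘ(v) − tₘ(w)|. Among solutions attaining that value, select the one minimizing Σ|vᵢ − wᵢ|/|wᵢ|, omitting zero references. This second stage matters more for individual rates, such as lactate export, than for growth.

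Repeat the calculation with other equally good fits, since the reference can change the answer. Support for the method's accuracy comes from yeast, so test it against an already characterized knockout line.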